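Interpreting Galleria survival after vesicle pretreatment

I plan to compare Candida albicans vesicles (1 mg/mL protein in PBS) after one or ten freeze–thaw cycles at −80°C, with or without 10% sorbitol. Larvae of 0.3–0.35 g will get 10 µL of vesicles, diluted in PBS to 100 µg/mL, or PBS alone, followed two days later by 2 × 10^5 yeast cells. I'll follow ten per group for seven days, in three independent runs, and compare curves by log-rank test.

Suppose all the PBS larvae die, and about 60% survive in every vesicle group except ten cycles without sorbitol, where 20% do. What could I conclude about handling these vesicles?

You could conclude that ten freeze–thaw cycles reduce the vesicles' protective activity and that 10% sorbitol preserves it, provided the runs agree and direct log-rank comparisons support both differences. Thirty larvae per group gives reasonable power for 60% versus 20% survival.

Could the injected sorbitol itself explain the rescue? After tenfold dilution, each larva gets only 100 µg of a fairly inert sugar alcohol, two days before infection. Your one-cycle groups also survive equally with and without it, so it shows no benefit or harm of its own.

Store single-use aliquots at −80°C, and include sorbitol if they must be refrozen repeatedly.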